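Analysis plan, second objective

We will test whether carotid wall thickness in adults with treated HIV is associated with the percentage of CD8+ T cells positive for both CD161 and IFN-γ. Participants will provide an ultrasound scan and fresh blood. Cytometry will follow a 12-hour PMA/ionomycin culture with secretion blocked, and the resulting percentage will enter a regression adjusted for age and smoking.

These percentages come from cultures in which stimulation itself reduces surface CD161 positivity, which could distort the association. Sparse evidence supports staining after permeabilization, so we will first run both staining orders on donor-matched stimulated and unstimulated aliquots. Surface staining will be retained if its CD161+ frequency is maintained. Otherwise, the model will use post-permeabilization values, termed combined surface and intracellular CD161, provided signal recovers, the stimulation gap narrows and normally negative cells remain unstained. If neither qualifies, we will model pre-stimulation CD161 and stimulated IFN-γ separately.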